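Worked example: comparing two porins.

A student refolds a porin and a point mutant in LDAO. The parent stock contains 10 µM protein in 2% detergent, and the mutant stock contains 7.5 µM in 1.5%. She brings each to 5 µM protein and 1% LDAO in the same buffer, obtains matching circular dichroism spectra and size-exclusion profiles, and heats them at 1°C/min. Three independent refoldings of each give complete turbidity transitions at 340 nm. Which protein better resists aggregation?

A hurried answer based on one pair of curves could mistake preparation-to-preparation scatter for an effect of the mutation. All the refoldings should contribute.

Sample composition would be a further concern if the proteins had been heated at their stock concentrations. Raising detergent and protein together can raise the midpoint despite an unchanged ratio, and sorting that out calls for both a fixed-detergent and a fixed-ratio series. Here, however, every cuvette held 5 µM protein and 1% LDAO and was heated at the same rate. There is no concentration difference to explain a shift, and the ordinary comparison is valid.

Subtract the detergent blank and fit each trace to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where A0 is the baseline, ΔA the rise, Tm the midpoint and w the width. Average Tm for each protein and report the difference with a confidence interval, counting each refolding once. A reliably higher midpoint identifies the protein that better resists aggregation under these conditions. It does not measure equilibrium folding stability.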